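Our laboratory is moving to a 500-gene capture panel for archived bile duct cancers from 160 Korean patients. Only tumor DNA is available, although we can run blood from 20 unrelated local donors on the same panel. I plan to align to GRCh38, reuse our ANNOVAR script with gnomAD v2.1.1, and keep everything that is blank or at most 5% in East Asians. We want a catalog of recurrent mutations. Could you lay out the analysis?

Change the frequency annotation first. In tumor-only GRCh38 exomes, older gnomAD annotations can miss very common alleles, which then pass as recurrent mutations. Your panel relies on the same lookup, so treat this as a risk and check it on your own calls.

1. Split multiallelic records, then left-align and trim indels against GRCh38.
2. Annotate with gnomAD v4.0 or later. Store blanks as unknown and never as zero, because an allele may be uncovered, uncalled or written differently.
3. Filter anything above 5% in East Asians in gnomAD exomes, gnomAD genomes, ExAC or 1000 Genomes, or above 5% in KOVA 2. One source is enough. In exomes, the additional sources remove modestly more than current gnomAD exomes alone.
4. Tag each removal with its reason, retain the record, and exempt known somatic hotspots. A removed variant is not necessarily germline, but scarcity among your donors does not make it somatic either.
5. Look up highly recurrent survivors individually, and recheck your shortlist against KRGDB at 5%.
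6. Process the donor samples through the identical pipeline for comparison. Also flag candidates when more than half their carriers have a variant allele fraction of 40–60%. This means only possibly germline, and confirmation needs matched normals.
7. Annotate the same calls with v2.1.1 and inspect those that only the newer release removes. If they pass quality filters and are common in genomes or your donors, leave them out of downstream analyses. If they are flagged, sparsely genotyped or common only in exomes, review them as possible artifacts.

In Korean exomes, updating can remove about a quarter more distinct coding and splice variants, but your panel may differ, and better overall accuracy is not established. Build the catalog from the current, combined sources and keep every exclusion recoverable.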